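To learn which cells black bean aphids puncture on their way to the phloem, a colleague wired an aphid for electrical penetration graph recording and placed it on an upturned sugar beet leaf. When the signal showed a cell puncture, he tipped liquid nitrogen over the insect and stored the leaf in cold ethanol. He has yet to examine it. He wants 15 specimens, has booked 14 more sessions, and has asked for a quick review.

The most important change is the side he pours on. Nitrogen landing on an aphid tends to wash it away and extract its stylets, leaving well-frozen tissue with nothing to mark the punctured cell.

He should strap the attached leaf to a holder that rotates, with the gold wire anchored to it so that turning cannot tug the insect. Once the aphid has gripped the underside, he should gently turn that side downward, verify the signal, and pour onto the upper face at the chosen waveform. The blade then takes the force. He should immediately add powdered dry ice and sever the leaf into 95% ethanol at −78.5 °C.

His schedule is also too short. Even shielded freezes lose the stylets half to two thirds of the time, so 15 specimens require at least 30 to 45 attempts, with more for dissection damage. The stored leaf is still worth searching under transmitted light.

This advice comes from practical experience on thin melon leaves. Thicker beet leaves may freeze through too slowly, so he should compare stylet retention and tissue preservation from both sides before committing.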